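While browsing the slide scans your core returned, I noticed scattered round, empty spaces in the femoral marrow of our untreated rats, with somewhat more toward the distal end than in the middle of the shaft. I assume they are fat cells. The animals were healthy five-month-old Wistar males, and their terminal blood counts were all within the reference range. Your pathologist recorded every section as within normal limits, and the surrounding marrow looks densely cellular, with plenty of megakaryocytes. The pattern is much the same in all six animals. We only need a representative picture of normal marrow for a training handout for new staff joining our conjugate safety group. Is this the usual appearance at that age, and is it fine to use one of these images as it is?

Yes, that is the usual appearance in five-month-old male Wistar rats, and it is fine to use one of the images as it is. The round spaces are fat cells, which look empty because their lipid dissolves during processing. Marrow fat increases with age and is normally more plentiful toward the distal femur.

Pick a sharp midshaft field showing dense marrow, several megakaryocytes and a few fat cells. A suitable caption would be: "Normal femoral marrow from an untreated five-month-old male Wistar rat. The clear, round spaces are adipocytes, whose numbers vary with age and site."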